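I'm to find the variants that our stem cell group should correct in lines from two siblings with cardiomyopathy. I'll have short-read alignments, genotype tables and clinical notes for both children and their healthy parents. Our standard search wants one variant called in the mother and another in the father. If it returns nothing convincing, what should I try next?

An empty list would only tell me that nothing met a rigid condition. Conditions modelled on clean examples shed the real cases with weak evidence. I remember that genome-folding models misplace chromosomes when infrequent contacts are written off as noise.

My weak evidence could be a parent's allele next to a homopolymer, miscalled as reference. I'd lose the gene, and perhaps order new sequencing with the answer already on disk.

So I'll restart from the children, taking every gene where both share at least two rare heterozygous variants. The parents will serve for ranking and phase. Wherever neither has a call, I'll read their alignments before discarding anything, and check unrelated samples for the same signal, which would suggest an artifact. Survivors get Sanger confirmation in all four people before anyone edits cells.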